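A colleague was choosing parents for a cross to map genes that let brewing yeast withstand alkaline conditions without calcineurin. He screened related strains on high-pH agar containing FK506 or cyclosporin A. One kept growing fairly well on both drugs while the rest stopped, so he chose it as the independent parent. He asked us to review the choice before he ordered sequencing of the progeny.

The chosen parent has never been tested with calcineurin actually removed. Both drugs can underperform in one background, despite having separate binding partners and stopping its relatives, so this cross might merely map drug tolerance. Expect deletion to be harsher, although the supporting evidence is sparse. Before sequencing, make two independent calcineurin knockouts in each parent and compare them with treated and untreated wild types. Include triplicate shaken cultures at normal and high pH, because superior mutant growth on agar may vanish there. Proceed if the advantage survives both tests.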